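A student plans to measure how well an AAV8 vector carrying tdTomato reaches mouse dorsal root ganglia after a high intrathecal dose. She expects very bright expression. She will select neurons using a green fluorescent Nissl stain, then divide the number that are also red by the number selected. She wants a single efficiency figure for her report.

**Why might her figure be low?** After high-dose intrathecal AAV9-GFP in mice, some intensely fluorescent neurons lack Nissl staining and go uncounted. This isn't established for her vector, so she should check.

**How does she check?** Keeping her Nissl outlines, she searches unsaturated images of the brightest ganglia for nucleated red neurons outside them. She adds these to numerator and denominator and sees whether her conclusion changes.

**What can't recounting recover?** It misses neurons replaced by satellite cell nodules. She should score hematoxylin and eosin sections blind and, given lesions, report efficiency among survivors.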